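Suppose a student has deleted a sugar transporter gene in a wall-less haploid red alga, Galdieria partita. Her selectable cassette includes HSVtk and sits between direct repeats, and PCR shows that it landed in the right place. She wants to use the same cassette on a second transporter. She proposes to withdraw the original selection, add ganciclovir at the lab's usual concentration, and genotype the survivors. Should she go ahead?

Yes, she should. Let us recall when that proposal would run into trouble. Only a few cells lose the cassette through recombination, so the drug has to suppress all the others. In Cyanidiococcus carrying CAT–HSVtk, ganciclovir has only a slight effect, and cells with the marker continue to dominate. For that alga, you would choose 5-fluoro-2′-deoxyuridine.

Now look at her organism. It is Galdieria partita, where ganciclovir works. Its weakness in another genus gives her no reason to replace it.

She therefore follows her normal procedure. She removes the original selective agent so that recombinants can grow, and adds ganciclovir at the established concentration. She includes the routine controls, growing wild type and the marked strain with and without treatment. When survivors grow, she isolates clones and checks for excision using both flanking and cassette-specific primers. She also confirms that the original resistance has gone, because a cell can escape by mutating HSVtk. With a clone that passes those checks, she can move on to her second transporter.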